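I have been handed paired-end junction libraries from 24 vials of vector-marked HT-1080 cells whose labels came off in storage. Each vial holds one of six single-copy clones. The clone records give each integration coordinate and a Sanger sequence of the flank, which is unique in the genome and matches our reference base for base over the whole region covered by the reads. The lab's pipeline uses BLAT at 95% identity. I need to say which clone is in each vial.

My first thought is whether the identity cutoff could hide one of these clones. That happens when the DNA beside an integration disagrees with the reference. All the clone's reads cover that same stretch, so they can fail together, however abundant the clone is. With uncharacterized flanks in a cell line, I would use BWA-MEM, filter on mapping quality and junction integrity, and test against known clones.

Here, though, all six flanks have been sequenced and match the reference exactly. There is no shared mismatch to push a clone below 95%. Ordinary sequencing errors will cost me scattered reads, which will not erase a site. The existing pipeline suits this job.

I will proceed as usual.

1. I will separate the libraries by sample index, keep pairs containing the expected vector end, and trim vector, linker and poor-quality bases.
2. I will run BLAT against our usual reference with the 95% cutoff unchanged.
3. I will keep uniquely placed pairs whose alignment begins at the vector junction, setting ambiguous hits aside.
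4. I will merge positions within about seven bases, so that small alignment offsets do not split one site into several.
5. I will rank the sites in each vial by their usual count of distinct shear lengths, and compare the top site with the six recorded coordinates.
6. I will assign a name when one recorded site clearly dominates. A vial with two strong sites or very few usable reads will get a fresh preparation before I label it.

Shear lengths would understate a dominant clone if I were reporting its percentage. I only need its identity, and a pure clone's site will still stand far above background, so I have no reason to remake the libraries with molecular tags. I will hand back a table of vial, clone, coordinate and supporting counts.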